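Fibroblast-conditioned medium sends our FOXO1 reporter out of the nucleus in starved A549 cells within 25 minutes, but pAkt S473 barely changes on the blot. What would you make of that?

My first bet is modest but real Akt activation. FOXO1 reporters can respond fully to activity that barely registers on an S473 blot, and a lysate taken at 25 minutes may miss an earlier peak. Fibroblasts secrete IGFs and HGF, either of which could do this. The blot could also be right, because first-hour export can be partly independent of Akt. That happens in starved MCF10A cells given EGF plus insulin, but needs checking in A549.

The quickest test is an hour's pretreatment with 1 to 2 µM MK-2206, keeping it in the conditioned medium and imaging for three hours. Include IGF-1 as a positive control, with and without drug, and matched medium incubated without fibroblasts. If that medium also drives export, suspect serum, fresh nutrients or the addition itself. Wash the fibroblasts well and collect serum-free to limit carryover.

If MK-2206 blocks export, believe the reporter. Blot at 0, 5, 10 and 25 minutes for pAkt T308, pPRAS40 T246 and pFOXO1. Should IGF-1 also give a weak S473 band, check your antibody and phosphatase inhibitors.

A brief early export under MK-2206 needn't mean the drug failed, but score Akt only after it subsides. If export survives while pPRAS40 is suppressed, SGK is the next candidate, since it phosphorylates the same FOXO1 sites. Look for pNDRG1 T346 that persists under MK-2206, and try an SGK inhibitor. After that, I'd test ERK involvement with 100 nM trametinib.

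Freeze one large batch of conditioned medium in single-use aliquots, so that batch variation can't separate your imaging from your blots.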